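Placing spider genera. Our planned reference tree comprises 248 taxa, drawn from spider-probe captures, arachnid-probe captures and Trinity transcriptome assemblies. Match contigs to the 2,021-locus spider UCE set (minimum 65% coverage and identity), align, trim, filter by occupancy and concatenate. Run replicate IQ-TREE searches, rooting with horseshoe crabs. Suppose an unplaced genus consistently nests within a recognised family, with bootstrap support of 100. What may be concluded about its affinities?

Mixing transcriptomes with two probe sets could encourage grouping by data source, because each recovers different loci and flanking sequence. However, spider UCEs are largely exonic, so transcripts and captures sample much of the same homologous sequence. Matching to one locus set, trimming and occupancy filtering further concentrate the comparison on shared regions. Missing sites are treated as unknown rather than as shared characters. To force a genus inside the wrong family, a source effect would have to outweigh signal from many loci, which is unlikely unless the genus is very sparsely represented. Such an effect should also show as clusters of one data type cutting across established families.

Concatenation can also give full bootstrap support despite conflict among genes, and replicate searches test only the search itself. This matters mainly for short branches, including those among genera, and much less for a position nested within a well-separated family. The distant horseshoe crab root likewise has little bearing on such a position.

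The genus can reasonably be concluded to belong to that family, and its assignment proposed, ideally with a morphological diagnosis. Its exact sister group is less certain and is established only relative to the genera sampled.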